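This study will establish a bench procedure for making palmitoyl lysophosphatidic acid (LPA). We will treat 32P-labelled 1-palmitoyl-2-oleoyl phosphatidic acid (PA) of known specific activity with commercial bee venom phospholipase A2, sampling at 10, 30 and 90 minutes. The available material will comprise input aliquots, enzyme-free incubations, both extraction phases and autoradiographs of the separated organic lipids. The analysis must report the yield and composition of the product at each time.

A lone radioactive LPA spot will not establish yield or purity, because phosphatase activity in the enzyme may convert LPA to unlabelled monoglyceride. We will calculate recovered LPA as its counts divided by the PA's decay-corrected specific activity. After separating aqueous phosphate from LPA chromatographically, we will estimate dephosphorylation as (digest phosphate counts − control phosphate counts) / input counts. Monoglyceride will be sought against standards by primuline staining after TLC in hexane/diethyl ether/acetic acid (60:40:1). The phosphatase is inferred from qualitative evidence, so no standard correction will be assumed.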